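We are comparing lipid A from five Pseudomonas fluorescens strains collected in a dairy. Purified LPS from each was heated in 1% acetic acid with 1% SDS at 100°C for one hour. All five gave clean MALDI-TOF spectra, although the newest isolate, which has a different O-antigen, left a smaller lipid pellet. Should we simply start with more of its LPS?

**Possible cause:** Much of that LPS may be uncleaved. Conditions that suit several strains can fail on a relative, and scaling up would give more of a possibly unrepresentative fraction. MALDI barely detects intact LPS, so the spectrum still looks clean.

**Test:** Silver-stain an SDS-PAGE gel carrying equal amounts of treated and untreated LPS, plus untreated LPS diluted tenfold. Include a strain known to cleave. A residual ladder fainter than the dilution suggests at least roughly 90% cleavage.

**Remedy:** If the ladder persists, raise both acid and SDS to 2%, then 4% if needed, sampling hourly for four hours at 100°C at each strength. Use the mildest treatment that clears it, even if that takes fourfold acid, SDS and time. Leave cooperative strains on standard conditions.

**Confirmation:** After escalating, hydrolyze an independent preparation in 1 M acetic acid at 100°C for 1.5 to 4 hours. Compare spectra, watching for phosphate, aminoarabinose or acyl losses, and report each strain's conditions. Nobody knows how common resistance is, so test every newcomer.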